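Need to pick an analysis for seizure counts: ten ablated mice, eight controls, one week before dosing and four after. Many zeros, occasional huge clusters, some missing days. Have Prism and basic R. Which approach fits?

I'd use a negative binomial mixed model in R's glmmTMB, which handles zeros, bursts, repeated measures and unequal recording time.

1. Make one row per mouse per week, with seizure count, usable hours, group and period (pre or post). Weekly totals soften clustering, and missing days simply reduce the hours.
2. Fit `glmmTMB(count ~ group * period + offset(log(hours/24)) + (1|mouse), family = nbinom2, data = d)`, with control and pre as reference levels.
3. Report the exponentiated interaction and its 95% confidence interval, which compares the groups' fold changes. Examine each week too, since early clusters can dominate the pooled effect.
4. Check residuals with DHARMa, adding zero inflation only if zeros exceed the model's predictions. Refit without each mouse in turn to see whether one drives the result.

If you're using a Vgat driver line, compare against unablated carriers and report noncarriers separately, since carriers may seize without ablation. If mice seized at baseline, conclude at most that ablation worsened epilepsy.

If baseline counts are nearly all zero, the interaction may be unstable. In that case, model the post-dose weeks with group alone and describe the baseline separately.

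If controls never seize, that model will struggle too, so use Prism. Compare each mouse's post-dose seizures per recorded day with an exact Mann-Whitney test, and the proportion that seized with Fisher's exact test as a secondary measure.

Choose before looking at p-values, and plot every mouse. Check why days are missing, too, because losses from seizure deaths or dislodged headcaps can bias either approach.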